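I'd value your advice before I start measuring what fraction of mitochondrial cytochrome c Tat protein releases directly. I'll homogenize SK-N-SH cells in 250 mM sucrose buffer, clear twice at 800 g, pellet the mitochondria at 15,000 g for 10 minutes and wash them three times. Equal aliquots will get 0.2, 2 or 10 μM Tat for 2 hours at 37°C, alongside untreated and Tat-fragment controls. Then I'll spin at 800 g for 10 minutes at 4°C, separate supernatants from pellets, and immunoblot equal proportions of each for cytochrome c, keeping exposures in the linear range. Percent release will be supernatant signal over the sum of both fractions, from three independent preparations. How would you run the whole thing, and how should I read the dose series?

Let's follow the mitochondria through the spins. We first keep whatever stays suspended at 800 g, twice, and collect it at 15,000 g. After treatment, we spin at 800 g again and call the supernatant released protein. But we selected these mitochondria for staying up at that speed. Most will stay up again, carrying their cytochrome c, so even intact organelles will appear to have released much of it.

Can we subtract the untreated control? Only if Tat leaves sedimentation unchanged. Tat is strongly cationic and could clump mitochondria, bringing more down, while swelling could change their settling too. A fragment need not behave alike. These shifts could match or exceed true release, making the dose series flat, rising or even reversed.

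We also need some salt, because in sucrose alone cytochrome c can cling to the inner membrane after the outer one opens.

As written, then, we cannot read the series as percent release. I'd incubate fresh mitochondria in an isotonic buffer containing roughly 125 mM KCl, with matched vehicle, then spin at 15,000 g for 10 minutes at 4°C. We'd remove and respin the supernatant, and blot equal proportions for cytochrome c and COX IV, which should be absent from the supernatant. We'd add time-zero and detergent controls, shortening the incubation if untreated mitochondria leak heavily by two hours. A dose-dependent rise above the untreated and fragment controls, with COX IV staying in the pellet, would then support direct release by Tat.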